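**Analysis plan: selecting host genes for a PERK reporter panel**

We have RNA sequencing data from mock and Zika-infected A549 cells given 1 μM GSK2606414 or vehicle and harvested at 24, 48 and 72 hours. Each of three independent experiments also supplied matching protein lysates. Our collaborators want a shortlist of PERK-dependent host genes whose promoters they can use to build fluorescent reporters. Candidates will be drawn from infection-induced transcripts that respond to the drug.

Before ranking genes, we will blot every harvest for PERK, phospho-IRE1α and total IRE1α, comparing log phospho-to-total IRE1α ratios between paired treatments. Limited evidence suggests that the drug partly suppresses IRE1α phosphorylation at 48 and 72 hours, though not at 24, so late hits could reflect either sensor. ATF4 and XBP1 splicing cannot substitute, because they subside while sensor phosphorylation persists. We will prioritize genes from times when PERK is blocked and IRE1α is unchanged. Other candidates will require confirmation by PERK depletion, since dose reduction is unlikely to separate the effects.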